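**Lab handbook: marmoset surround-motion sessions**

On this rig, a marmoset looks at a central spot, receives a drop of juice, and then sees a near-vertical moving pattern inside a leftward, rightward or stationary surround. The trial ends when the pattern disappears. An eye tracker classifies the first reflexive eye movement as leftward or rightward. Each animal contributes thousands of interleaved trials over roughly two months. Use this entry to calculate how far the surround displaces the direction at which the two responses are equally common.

1. **Identify what earns the juice.** Long experiments become a problem when reward depends on a left or right answer. Animals can then learn criteria that offset an illusion, however the ambiguous trials are paid, and the reward boundary needs to follow their estimated perceptual shift. On this rig, juice arrives for fixation before the pattern appears. Neither response earns more, so compensation brings no benefit.

2. **Keep the existing reward schedule.** No direction is scored as correct, so there is no boundary to adjust.

3. **Discard trials with blinks or saccades in the response window.** These obscure the small, smooth movement being classified. Apply identical rules to every surround so that exclusions do not create a difference.

4. **Fit an ordinary cumulative Gaussian for each surround.** Model the proportion of rightward responses against pattern direction. Include a lapse term, because occasional tracking errors can distort the slope.

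5. **Subtract the stationary-surround midpoint from the other two.** This removes any constant offset in the animal or tracker.

6. **Report both shifts for each animal.** Bootstrap whole sessions for the intervals, because trials from one day share calibration and alertness.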